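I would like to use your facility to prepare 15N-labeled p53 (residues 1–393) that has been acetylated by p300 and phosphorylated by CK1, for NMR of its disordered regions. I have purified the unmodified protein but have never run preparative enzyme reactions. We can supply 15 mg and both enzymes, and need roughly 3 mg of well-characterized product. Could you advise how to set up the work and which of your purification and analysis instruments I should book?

Your 15 mg should suffice, provided you pilot first.

1. Use 1 mg for time courses at 20 to 25°C, testing both orders. Try 20 µM p53 at pH 7.5 with 150 mM NaCl, TCEP and 1 µM enzyme, adding 0.5 mM acetyl-CoA for p300, or 2 mM ATP and 10 mM MgCl2 for CK1. Avoid EDTA, which strips p53's zinc.
2. Book intact LC-MS to choose endpoints and LC-MS/MS to map sites. CK1 may need Ser15 priming to modify Thr18 efficiently.
3. Scale up by volume, reserving two FPLC days for heparin purification and size exclusion into NMR buffer. If acetylation stays incomplete, acetylate and enrich before phosphorylating, since mixed phosphorylation states may blur the separation. Check pilot fractions by mass to see whether heparin enriches acetylated p53.
4. Book HSQC time for product and an unmodified reference.

Please send us your target sites, CK1 isoform and enzyme tags so we can settle the order and cleanup.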